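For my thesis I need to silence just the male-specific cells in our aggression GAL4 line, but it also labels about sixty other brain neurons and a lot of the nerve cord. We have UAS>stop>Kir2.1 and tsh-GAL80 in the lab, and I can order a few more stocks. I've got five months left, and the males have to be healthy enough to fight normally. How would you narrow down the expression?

I'd order fru-FLP and combine it with your GAL4, UAS>stop>Kir2.1 and tsh-GAL80. This restricts silencing to the driver's fru-positive cells and spares most of the nerve cord. Allow about two months for delivery and crosses.

- Order UAS>stop>mCD8::GFP too, and stain brains and cords of both sexes, since fru-positive doesn't always mean male-specific.
- Get dsx-FLP as a backup in case your cells lack fru.
- Order tub-GAL80ts in case developmental silencing weakens the males. Rear at 18°C and induce adults at 30°C for two days, treating controls identically.

If too many cells remain, try existing split-GAL4 lines, since making new ones would eat up your time.

For fights, use males with a wild-type X, isolated for five to seven days. Include no-GAL4 and no-FLP controls, and measure walking to rule out sluggishness. The fru-FLP insertion reduces fru function, so keep it over a wild-type allele, and check that your cells are all present and that no-GAL4 controls carrying it fight normally.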